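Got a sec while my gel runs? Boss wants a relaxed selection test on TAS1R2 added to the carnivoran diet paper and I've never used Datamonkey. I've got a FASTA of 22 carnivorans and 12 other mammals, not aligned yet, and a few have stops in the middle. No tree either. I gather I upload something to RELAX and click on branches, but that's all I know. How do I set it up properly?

Align the coding sequences with MACSE, which tolerates frameshifts. Keep the ones with stops, since TAS1R2 is a pseudogene in cats and several other carnivorans, but verify the lesions in raw reads where possible. Export with stops and frameshifted codons replaced by gaps.

Build a tree in IQ-TREE, check it against the accepted phylogeny, and upload alignment and tree to Datamonkey's RELAX as one NEXUS file with matching names.

Choose branches by diet beforehand. Mark strict meat and fish eaters as test, including internal branches of wholly carnivorous clades, and omnivores and herbivores as reference.

K below 1 with p below 0.05 supports relaxation. Run it twice to check that K is stable, then without the pseudogenes to see whether intact copies are relaxed too. One lineage can dominate K and hide an opposite shift elsewhere, so also test each well-sampled family against the same reference, leaving other test branches unlabelled. Correct for multiple tests, and report families separately if directions conflict.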